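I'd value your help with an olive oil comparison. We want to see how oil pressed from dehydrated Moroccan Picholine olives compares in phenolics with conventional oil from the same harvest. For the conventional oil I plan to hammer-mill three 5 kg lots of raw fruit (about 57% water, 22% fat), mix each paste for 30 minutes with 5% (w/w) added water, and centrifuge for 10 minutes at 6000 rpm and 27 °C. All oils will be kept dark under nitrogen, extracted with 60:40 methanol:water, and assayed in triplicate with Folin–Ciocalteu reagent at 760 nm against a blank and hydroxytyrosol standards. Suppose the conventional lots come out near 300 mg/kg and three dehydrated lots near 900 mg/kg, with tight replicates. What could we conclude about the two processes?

Olive phenolics are released and transformed during crushing and mixing, and they then distribute between the oil and the water in the paste. Most favour the water, so only a small share of the fruit's phenolics reaches the oil. The Folin–Ciocalteu assay measures the reducing capacity of what you extract from that oil, which is the usual index of total phenolics.

That partitioning makes it natural to ask whether your added water depresses the conventional benchmark. Each 5 kg lot already contains about 2.85 kg of water alongside 1.1 kg of fat, and you are adding only 0.25 kg, which enlarges the water phase by about 9%. Even if the oil's phenolic concentration fell in full proportion to that dilution, leaving the water out would raise 300 mg/kg only to roughly 325 mg/kg. That is very little against a gap of 600 mg/kg. A small water addition is also a normal part of conventional extraction, so it belongs in the process you are comparing.

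You could therefore conclude that, for this harvest of Moroccan Picholine, dehydrating and pressing gives oil with about three times the total phenolic content of conventionally extracted oil, as measured by Folin–Ciocalteu. The oils share the same storage, extraction and calibration, and with tight agreement among three lots per process, that difference would be well beyond ordinary assay variation. Having less water to carry phenolics away is a plausible contributor, although the comparison measures the effect of each process as a whole.

Average the assay triplicates within each lot, and report the mean and standard deviation of the three lots per process as mg hydroxytyrosol equivalents per kg of oil, together with the difference and its confidence interval.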